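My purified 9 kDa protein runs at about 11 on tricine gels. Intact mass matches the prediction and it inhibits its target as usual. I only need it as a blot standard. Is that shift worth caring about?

No, it's fine to use as your standard. Small proteins often run a couple of kDa off because SDS binding depends on their composition, and prestained ladders are only approximate. The intact mass and normal activity are much better evidence that you have the right protein. Just note "9 kDa, runs at about 11 on tricine" on the tube and in your figure legend.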